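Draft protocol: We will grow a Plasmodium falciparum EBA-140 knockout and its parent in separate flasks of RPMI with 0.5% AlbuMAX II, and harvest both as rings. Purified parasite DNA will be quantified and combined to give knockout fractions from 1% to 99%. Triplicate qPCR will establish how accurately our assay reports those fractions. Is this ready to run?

Comments: A mutant and its parent are being compared after growth in one medium, which would matter if the readout were fitness, since relative growth can shift with culture conditions. This very knockout can look almost healthy in AlbuMAX and lose badly in human serum, although the cause is unknown.

For a supplement to move the ratio, however, the lines must multiply after they are combined. Here the proportions are set by pipetting purified DNA. Slower growth could reduce a flask's yield, but cannot change a mixture made from measured amounts. The protocol can proceed as written.

1. Grow and harvest both lines in the stated medium.
2. Purify and quantify the DNA, and prepare the series.
3. Plot measured against known fractions, and record the quantifiable range.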